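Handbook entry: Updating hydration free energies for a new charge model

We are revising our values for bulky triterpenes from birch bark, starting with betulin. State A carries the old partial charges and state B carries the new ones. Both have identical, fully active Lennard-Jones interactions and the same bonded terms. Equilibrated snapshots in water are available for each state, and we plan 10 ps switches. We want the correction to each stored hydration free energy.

Fast switches run into trouble when a large solute grows into space that water still occupies. That calls for enveloping distribution sampling with negative s and a moving energy offset, which opens the cavity earlier. Here the Lennard-Jones interactions hold the cavity open throughout and only the charges change. Little gain is expected, so use ordinary linear coupling.

1. Draw well-spaced snapshots from both states, because the analysis assumes independent equilibrium starting points.
2. Switch with U = (1−λ)U_A + λU_B at a constant rate in each direction, recording the work. No atoms appear, so there is no trapped water to expel.
3. Plot the forward and negated backward work distributions. Lengthen the switches if they barely overlap, since water still needs time to reorient.
4. Combine the works with the Bennett acceptance ratio, which makes efficient use of both directions.
5. Subtract the free energy of the same charge change in vacuum, because hydration is measured relative to the gas phase. Add this difference to the stored value.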